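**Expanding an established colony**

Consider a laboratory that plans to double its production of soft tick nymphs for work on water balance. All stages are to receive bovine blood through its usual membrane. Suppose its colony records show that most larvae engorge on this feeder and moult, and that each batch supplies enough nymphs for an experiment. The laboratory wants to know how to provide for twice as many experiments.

A hasty assessment would call for replacing the larval feeder, mistaking a difficulty in some soft ticks for a rule about all of them. The concern applies where larvae need blood but take it poorly through film, as practical experience indicates for Ornithodoros tholozani. Larvae from one population of that species can be reared by immersing groups of five in 100 µL of heparinized bovine blood overnight at 35°C. The technique is serviceable, but has no proven advantage over membranes.

In this laboratory, the records already answer the relevant question. Larvae engorge, moult and supply enough nymphs, which is stronger evidence than survival alone. There is no feeding failure for immersion to remedy.

Expansion is therefore a matter of arithmetic. Divide the required number of nymphs by the recorded yield per larva exposed, and add a margin for ordinary variation between batches. Preserve the group size, blood supply, temperature and feeding time, and continue counting moults. The laboratory should keep its membrane method and add more feeding units.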